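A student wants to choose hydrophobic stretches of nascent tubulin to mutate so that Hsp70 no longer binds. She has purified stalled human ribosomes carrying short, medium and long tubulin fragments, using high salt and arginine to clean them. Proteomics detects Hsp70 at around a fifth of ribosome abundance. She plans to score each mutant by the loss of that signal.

**Why might every mutant score as unchanged?**
Her wash can remove the small subunit, exposing ribosomal segments that may capture Hsp70 whatever the tubulin sequence.

**What should she check first?**
She should compare small-subunit with large-subunit abundance, compare Hsp70 across fragment lengths and, above all, map its crosslinks, confirming that tubulin itself yields some.

**Which outcome justifies the screen?**
Length-dependent occupancy with direct tubulin links does. Constant occupancy with only ribosomal links suggests background. That would not disprove binding in cells, but she would need a gentler assay.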